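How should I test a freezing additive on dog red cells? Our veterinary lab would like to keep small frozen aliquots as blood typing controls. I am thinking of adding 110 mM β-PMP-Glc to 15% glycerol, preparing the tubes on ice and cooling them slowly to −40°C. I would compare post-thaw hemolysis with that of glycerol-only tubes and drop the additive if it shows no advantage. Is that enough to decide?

In human red cells frozen this way, hemolysis depends on handling before cooling: the additive protects after 5–10 minutes at room temperature, but fails after immediate freezing or brief icing. Your plan could therefore miss a benefit. The window isn't established for dogs, so split one batch into replicates with and without additive. Freeze them immediately, after 10 minutes on ice or after 10 minutes at room temperature. If warmth increases the advantage, adopt it. If the advantage is equal throughout, keep your routine. If nothing beats its control, try higher and lower doses.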